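When a little activity produces a full response, much can disappear unnoticed.

In sea urchin embryos, a brief burst of β-catenin production after fertilization switches on skeleton-forming genes, probably because the protein lingers. Block production slightly late and those genes still come on, as though they never needed it.

In kidney cells, a blocker of the inflammatory signal interleukin-1 can suppress one gene while another, Fas, stays fully induced. The trickle of remaining signal is probably all that Fas requires. In both cases, a leftover passes for the whole.

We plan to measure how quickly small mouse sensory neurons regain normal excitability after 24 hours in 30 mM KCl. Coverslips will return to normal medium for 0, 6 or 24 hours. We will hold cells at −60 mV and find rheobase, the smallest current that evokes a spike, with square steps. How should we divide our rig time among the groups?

The schedule rests on a definition of recovery that an unrecovered cell could meet.

| Part | Embryo | Kidney | Neuron |
|---|---|---|---|
| Leftover | Early protein | Unblocked signal | Remaining sodium current |
| Surviving output | Skeletal genes | Fas | One onset spike |
| Stricter test | Earlier block | Titrated blockade | Slower stimulus |

Step rheobase may look normal even at time zero, making recovery seem immediate. Ramp rheobase does rise after this treatment. Ramps allow sodium channels to inactivate, and this apparent drawback is probably what exposes the deficit.

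Budget for longer recordings, with controls of matching culture age at each time, and stagger washouts so that time-zero cells are recorded within an hour. Each cell needs 1 s ramps, rising by 10 pA per sweep up to 1 nA, and 1 s steps continued to four times rheobase. Follow recovery by ramp rheobase and the fraction responding, retaining failures as values beyond the ceiling.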